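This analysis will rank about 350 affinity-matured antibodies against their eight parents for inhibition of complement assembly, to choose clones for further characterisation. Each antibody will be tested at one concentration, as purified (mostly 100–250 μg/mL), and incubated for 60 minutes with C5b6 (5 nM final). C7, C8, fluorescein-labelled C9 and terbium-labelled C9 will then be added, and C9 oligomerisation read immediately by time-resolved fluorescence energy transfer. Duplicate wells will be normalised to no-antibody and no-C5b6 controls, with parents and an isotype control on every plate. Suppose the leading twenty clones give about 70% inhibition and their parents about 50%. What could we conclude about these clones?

The first thing I would check is what this dose can distinguish. Assuming IgG, 100–250 µg/mL is roughly 0.7–1.7 µM, or more than a hundred times the C5b6 concentration before any assay dilution. A parent with a KD of 10 nM would already occupy about 99% of its target, and tighter binding would add almost nothing. In that case, 50% inhibition is a plateau, meaning that antibody-bound complex still supports some assembly. A rise to 70% could reflect more effective blocking, or slower release while C7 competes, but it would not measure affinity or IC50.

If the parents instead bind weakly enough to be on the slope of their curves, the unequal concentrations become important. On a simple binding curve, a 2.5-fold increase in concentration takes 50% inhibition to about 71%. Your stated range could therefore produce the whole difference with no improvement in the antibody, and ranking would favour clones that purified at high yield. That needs the leaders to be near the top of the range and the parents near the bottom, which you can check from your records.

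Choosing the best twenty of 350 also selects favourable errors. That fraction averages about two standard deviations above the mean, so noise alone would need a standard deviation of about ten points in the duplicate means. A well-behaved assay is probably tighter, but five points would still generate about half of your gap among otherwise equivalent clones. Duplicates also share any preparation-specific effect.

You could conclude that these twenty preparations inhibited more at the concentrations tested and are reasonable candidates, but not that the clones are more potent or bind more tightly. Expect the gap to shrink on retesting. Plot inhibition against concentration, then titrate fresh, concentration-matched preparations beside their parents down to low nanomolar levels, comparing IC50 and maximal inhibition separately. Include some middle-ranked clones, since saturation may have hidden your best binders.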